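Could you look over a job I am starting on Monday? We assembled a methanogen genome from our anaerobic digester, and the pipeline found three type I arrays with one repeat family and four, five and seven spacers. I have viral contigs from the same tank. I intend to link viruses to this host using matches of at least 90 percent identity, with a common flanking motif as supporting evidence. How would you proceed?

Independently acquired spacers should differ at their ends, so a terminal stretch common to all sixteen is probably repeat sequence that the pipeline misassigned. Short arrays can suffer this, pushing real targets below your identity cutoff and displacing the flanks past the motif.

I would therefore begin by orienting the spacers alike and tabulating base frequencies inward from each end. Wherever an end has several nearly invariant positions in a row, restore that stretch to the adjoining repeat. Verify that the lengthened internal repeats match, and only then screen your contigs. If both ends already vary, keep the original calls.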